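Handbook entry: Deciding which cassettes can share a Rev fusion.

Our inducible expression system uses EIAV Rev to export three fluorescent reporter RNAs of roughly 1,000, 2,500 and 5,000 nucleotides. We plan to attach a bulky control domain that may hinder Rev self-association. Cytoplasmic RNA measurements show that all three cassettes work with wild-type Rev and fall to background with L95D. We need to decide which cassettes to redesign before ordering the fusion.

1. Postpone redesign. L95D also loses nuclear localization, so it fails even on cassettes that tolerate weak multimerization.
2. Repeat with L95D bearing a C-terminal SV40 nuclear localization signal, and confirm nuclear staining. Alternatively, use normally localized E109K, whose milder defect can hide dependence.
3. Flag cassettes whose deficit against wild type clearly exceeds that of a short, still active control. The added signal restores localization incompletely, making modest losses ambiguous.
4. Decide separately for each cassette, counting retained introns in its length. Longer transcripts tend to need multimerization more, without any universal cutoff.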